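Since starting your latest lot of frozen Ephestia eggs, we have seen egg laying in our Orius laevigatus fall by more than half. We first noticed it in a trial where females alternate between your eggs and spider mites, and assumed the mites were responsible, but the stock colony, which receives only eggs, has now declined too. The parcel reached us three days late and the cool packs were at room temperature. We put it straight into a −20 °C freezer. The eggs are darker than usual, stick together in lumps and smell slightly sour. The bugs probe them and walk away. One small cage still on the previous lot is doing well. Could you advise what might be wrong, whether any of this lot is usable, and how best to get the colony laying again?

The eggs almost certainly thawed and spoiled during the delay. Darkening, clumping and a sour smell indicate decomposition, and your healthy cage on the previous lot points to the food as the cause. Please stop using the whole lot, as refreezing or rinsing cannot restore it. Send us the lot number, delivery date and photographs so we can look into a replacement, and keep one sealed sample frozen.

Today, move the bugs to clean cages with water and fresh bean pods, keeping any egg-bearing pods separately to hatch. Give the remaining good eggs to laying females and young nymphs first, renewing them every day or two. If supplies are short, decapsulated Artemia cysts are the best stopgap, with pollen as a supplement. Maintain about 25 °C, 60 to 70% humidity and 16 hours of light, and add buckwheat hulls or crumpled paper to limit cannibalism.

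Laying should improve within about a week. If it has not after two, rebuild from the healthy cage. Trial data collected on this lot cannot separate the effect of mites from that of spoiled food, so repeat that part with fresh females.

When new eggs arrive, check that they are cold, pale and free-flowing, then freeze them in small airtight portions so that each is thawed only once.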